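Glance at feed mill invoices and farmer interviews naming exactly the same herds, and you'd think every user of an antibiotic had been found. You could be well short. Medicated premixes bought from a vet leave no mill invoice, and farmers can fail to mention those very purchases.

Or take a neural network that estimates dye proportions. Train it on sums of pure-dye measurements, test it on more sums, and it looks superb. On real mixtures it can erase a component, probably because it leans on spectral details that they don't reproduce. In both examples, the check is blind in the same place as the thing being checked.

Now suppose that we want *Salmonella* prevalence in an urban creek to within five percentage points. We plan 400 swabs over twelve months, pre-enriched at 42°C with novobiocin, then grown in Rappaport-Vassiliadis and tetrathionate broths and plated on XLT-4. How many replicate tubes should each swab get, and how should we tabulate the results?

Ask what another tube would buy. It might catch a chance miss. But cells that can't grow in these broths, perhaps through stress, are our unrecorded purchases, and extra tubes are just more synthetic test mixtures. We'd draw a tight confidence interval around a number that's too low.

With surface water, both broths can come up empty although the pre-enrichment, streaked directly onto XLT-4, yields *Salmonella*. You can't score a negative from broths alone. So start with one tube of each, and spend the spare effort on that streak, on transfer day, all year. Read it after 24 and 48 hours at 37°C. Give each route its own column, calculate prevalence from confirmed isolates by any route, and report monthly what fraction of positives escaped both broths.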